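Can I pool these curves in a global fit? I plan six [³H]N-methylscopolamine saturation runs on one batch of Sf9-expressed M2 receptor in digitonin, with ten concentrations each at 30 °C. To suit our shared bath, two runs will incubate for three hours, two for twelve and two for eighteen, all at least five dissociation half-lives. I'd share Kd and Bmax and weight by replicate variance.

Sharing parameters asserts that samples of different ages have reached the same state. The half-life rule guarantees this only for simple binding to unchanging sites. When the sites undergo a slow transition of their own, age becomes a hidden variable, and a pooled fit treats a systematic difference as scatter.

Your three-hour runs would be the odd ones out. In this system binding reaches a transient high at about 20 minutes, then declines to a level that stays constant from 9 to 21 hours. Sites appear to redistribute toward lower affinity, although dissociation looks single-exponential. Including the short runs would pull affinity or capacity upward, and the residuals might tempt you to discard the long runs as denatured. Weighting cannot repair that.

Rebook the two short runs for about 15 hours, and ideally do the same for all six. The twelve- and eighteen-hour runs should both be on the plateau, so you can keep them if bath time is scarce. Fit each separately first, looking for a Kd near 10 nM and no trend with duration, and share parameters only among curves from that settled window.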